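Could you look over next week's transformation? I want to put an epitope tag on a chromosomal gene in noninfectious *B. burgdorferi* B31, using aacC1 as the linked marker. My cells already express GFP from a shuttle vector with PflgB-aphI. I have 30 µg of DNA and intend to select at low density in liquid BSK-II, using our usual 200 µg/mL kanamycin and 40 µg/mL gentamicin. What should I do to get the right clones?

Find the gentamicin concentration that stops your GFP strain before spending that DNA. B31 with a PflgB-aphI shuttle vector can grow in liquid at 40 µg/mL without aacC1, needing roughly fourfold more drug than strains with unrelated markers. The cassette is likely responsible. Run a twofold series from 10 to 320 µg/mL, matching your selection's inoculum, medium and length, with the unmarked ancestor and an aacC1 strain beside it. Stay at 40 if that stops your cells. Otherwise, try 80 or above, at a level that does, include a no-DNA control, and verify clones by PCR.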